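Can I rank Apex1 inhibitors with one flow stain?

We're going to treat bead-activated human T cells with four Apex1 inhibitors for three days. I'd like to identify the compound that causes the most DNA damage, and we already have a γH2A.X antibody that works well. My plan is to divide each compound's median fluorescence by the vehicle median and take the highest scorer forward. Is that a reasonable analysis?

Rank the compounds by abasic sites, measured with an aldehyde-reactive probe, and run annexin V alongside. Healthy proliferating T cells can be very bright for γH2A.X, and Apex1 loss in mouse lymph node T cells can lower the signal while lesions accumulate. Your ratio could therefore discard the most damaging compound. Labs get differing results, and the direction is unestablished for human cells or inhibitors, so check yours: compare live treated and vehicle cells early and late, overall and matched for division and DNA content. Advance the compound with the greatest lesion excess over vehicle.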